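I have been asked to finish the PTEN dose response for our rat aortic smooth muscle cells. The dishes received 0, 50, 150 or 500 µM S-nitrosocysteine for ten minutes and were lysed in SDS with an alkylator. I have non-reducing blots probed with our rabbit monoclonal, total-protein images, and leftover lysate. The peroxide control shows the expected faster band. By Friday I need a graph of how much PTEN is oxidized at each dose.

My first thought is oxidized/(oxidized + reduced), but that requires the antibody to see both forms equally well. The peroxide lane cannot tell me whether it sees what S-nitrosocysteine makes. This agent can turn PTEN into a poorly detected form, so the reduced band fades with little appearing beneath it. That protein would be missing from the top and bottom of my fraction, and I could call a heavily oxidized sample nearly untouched.

So the thing to measure is how much reduced band disappears, and I need to show that I can bring it back.

1. I will remove excess alkylator from the leftover lysates, including the untreated one, and divide each in three.
2. The portions get vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C in the dark. A known S-nitrosothiol will check that the ascorbate works.
3. I will quench in non-reducing sample buffer containing 100 mM maleimide and load matched aliquots on one gel.
4. I will divide each reduced band by its lane's total-protein stain, giving R for vehicle and T for DTT. Summed PTEN is no good for normalization, since it shrinks with oxidation.
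5. Friday's graph will show **percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated)**.

If T is level across doses and recovery is complete, I can add percent reversibly oxidized, 100 × (1 − R/T), which counts basal oxidation too. If T sags, I must consider degradation, lost cells, irreversible oxidation or incomplete reduction. Rescue by DTT but not ascorbate would support a disulfide, whereas rescue by ascorbate would suggest an S-nitrosothiol.

The evidence for this behavior covers just one antibody and cell type, and epitope masking is an inference. My percentages will not be calibrated occupancies either. Should my two bands resolve and add up to T at every dose, I can keep the ordinary ratio.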